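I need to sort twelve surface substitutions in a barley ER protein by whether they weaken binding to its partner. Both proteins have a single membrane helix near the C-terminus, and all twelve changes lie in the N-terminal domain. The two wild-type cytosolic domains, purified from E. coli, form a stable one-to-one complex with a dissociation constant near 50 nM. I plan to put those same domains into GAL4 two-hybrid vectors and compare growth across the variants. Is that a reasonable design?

Yes, use the cytosolic domains. Trimming a tail-anchored protein causes false negatives when the anchor region forms the binding surface or is needed to position the partners, and an untested pair should therefore be tried at full length first. Your purified domains already bind tightly with no helix or membrane present. The interaction you are mutating does not need the anchors.

Fuse the GAL4 domains to the N-termini, keeping the boundaries of the purified proteins. Test the wild-type pair in both orientations against empty vectors, and choose an orientation that grows without bait autoactivation. Then introduce the twelve substitutions. Spot serial dilutions of equal starting density on medium that selects only for the plasmids, on medium also lacking histidine, and on medium also lacking adenine. Include the wild type on every plate, and use several independent transformants.

Immunoblot any variant that grows poorly, since an unstable protein can look like a binding mutant. Growth gives only a rough ranking, so measure affinities for the interesting variants with purified protein.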